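We grow crystals to find out the structure of a compound we have made. But over weeks in ethanol and water, a trifluoromethyl group on an aromatic ring can occasionally turn into a carboxylic acid. You get a handsome crystal of something you never put in.

Physiologists meet a faster version. Leave mouse blood on ice for two hours and much of its arginine can disappear, probably because an enzyme is still turning it into ornithine. The chemistry differs, but in neither case does setting the sample down stop it reacting.

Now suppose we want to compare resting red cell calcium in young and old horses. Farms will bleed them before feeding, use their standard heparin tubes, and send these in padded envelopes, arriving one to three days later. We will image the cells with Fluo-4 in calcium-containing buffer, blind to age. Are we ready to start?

Our envelope is another vessel in which chemistry has time to proceed. The starting material is a well-fed cell, and the product may be a starved one. Human red cells can grow leaky to calcium in warm heparin, and in warm EDTA too, probably for that reason. So I would suspect high readings in horses, and poor survival in the post might pass for an effect of age.

I would switch to citrate-phosphate-dextrose-adenine, or CPDA, filled to the line and shipped at 4°C. Yes, citrate binds calcium and cold slows pumps, but fuel and intact membranes appear to matter more. With human cells, chelators hardly touch the fresh baseline, and either cold or CPDA can hold it about 72 hours. Even there, laboratories disagree. So test horses of both ages fresh and after one, two and three days, and permit only journeys that shift the signal far less than the age effect you seek.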